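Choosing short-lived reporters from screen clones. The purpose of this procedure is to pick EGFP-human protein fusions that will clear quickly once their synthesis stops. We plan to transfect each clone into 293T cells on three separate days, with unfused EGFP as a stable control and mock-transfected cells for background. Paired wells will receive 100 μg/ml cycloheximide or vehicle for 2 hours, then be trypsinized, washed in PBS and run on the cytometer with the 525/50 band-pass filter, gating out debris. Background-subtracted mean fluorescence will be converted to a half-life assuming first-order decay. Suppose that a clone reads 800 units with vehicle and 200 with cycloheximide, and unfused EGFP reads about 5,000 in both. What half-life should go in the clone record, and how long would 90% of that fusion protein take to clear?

Your cytometer counts light from folded, mature EGFP, so the first question is whether that light could fall while the protein remained. Quenching in an acidic compartment, or leakage from damaged cells, could do this, but it would have to remove much of the signal within two hours to explain your result. Unfused EGFP holds at 5,000, which argues against general leakage or an optical effect of the drug. Fusion-specific delivery to lysosomes is possible, but normally leads to degradation anyway. A stable fusion should have stayed near 800, and you have already subtracted autofluorescence.

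The signal could also hide some loss, because EGFP made just before treatment continues to mature after translation stops. That would make the protein's true half-life somewhat shorter than the measured one. It would not disqualify a fast-clearing clone, and the same delay would occur when you used it as a reporter.

Finally, continued accumulation in the vehicle well could exaggerate the apparent decay. It would need to quadruple in two hours to explain the whole difference, which is implausible in established expression, particularly when the unfused control shows no gap.

The fraction remaining is 200/800, or one quarter, which is two halvings in two hours. Record a half-life of about 1 hour, noting that it was measured by fluorescence under cycloheximide. With first-order decay, the rate constant is about 0.69 per hour, and 90% would clear in about 3.3 hours, or 3 hours 20 minutes.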